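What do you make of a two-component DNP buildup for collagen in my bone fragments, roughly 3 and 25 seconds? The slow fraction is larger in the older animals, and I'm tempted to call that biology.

My first reading is radical access. Collagen near wetted surfaces polarizes in about 3 seconds, while collagen deeper in the mineralized matrix, which the radical can't enter, relies on slower proton spin diffusion. The age trend could still be biological, since older bone is often more mineralized and holds less water, but it could also arise because older bone breaks or soaks differently. Diffusion alone gives nonexponential buildup, so two fitted components needn't mean two kinds of collagen.

I'd work through the possibilities in this order:

1. Fragment size or soaking may differ. Sieve both groups to the same range, and match the liquid-to-bone ratio, radical batch, soak time and storage history. The quickest test is to split one older bone into coarse and fine fractions. If that shifts the slow fraction as much as age does, preparation could explain your trend.
2. Mineralization or porosity may differ. If the trend survives size matching, compare it with ash fraction or micro-CT mineral density. An EDTA-demineralized portion from each group should lose much of the difference if mineral is the barrier.
3. The fit may be trading amplitude against time constant. Collect 12 to 16 logarithmically spaced delays from about 0.2 to 125 seconds, fit with shared time constants, and see whether a stretched exponential does equally well.
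4. Intrinsic proton relaxation may differ. Measure T1 on radical-free fragments in the same solvent at the same temperature, because a longer T1 lets polarization travel further and changes the slow component.

Before making new samples, overlay your scaled short-delay and long-delay spectra. Matching shifts, with somewhat broader lines early on, favor the same collagen at different distances from the radical. Enhancement that rises with delay also supports relayed polarization.

If the trend holds across several animals per group with matched preparation, I'd report an age-related difference in polarization buildup, consistent with reduced accessibility. Claiming altered collagen would need independent evidence, such as crosslink analysis.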